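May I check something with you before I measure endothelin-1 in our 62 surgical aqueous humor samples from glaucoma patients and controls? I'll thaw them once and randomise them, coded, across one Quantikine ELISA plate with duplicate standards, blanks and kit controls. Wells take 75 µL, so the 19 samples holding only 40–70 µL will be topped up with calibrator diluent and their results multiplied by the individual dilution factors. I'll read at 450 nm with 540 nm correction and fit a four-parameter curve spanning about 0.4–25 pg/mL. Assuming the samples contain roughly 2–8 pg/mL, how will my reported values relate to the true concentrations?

Let's start with the smallest sample. We bring 40 µL up to 75 µL, a 1.9-fold dilution, so 2–8 pg/mL becomes about 1.1–4.3 pg/mL. That stays comfortably above the 0.4 pg/mL bottom standard. We also have room for 62 single sample wells, about 16 standard and blank wells, and the controls.

Could topping up shift those 19 samples relative to the others? We would need aqueous humor to suppress or enhance the signal appreciably, with dilution relieving that effect. But it is mostly salt solution, with roughly a hundredth of plasma's protein or less, and we are diluting it with the standards' own matrix. Even if neat samples read 10% low, our largest dilution would remove only about half of that bias, which is small against a fourfold concentration range.

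Multiplying back also scales up absolute error. A reading error of, say, 0.1 pg/mL becomes about 0.2 pg/mL, or 10% in the lowest sample, without pushing results in either direction.

So we should expect your reported values to track the true concentrations closely, within roughly 10–15%, with slightly more scatter in the most diluted, lowest samples. We can analyse corrected and undiluted results together as planned.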